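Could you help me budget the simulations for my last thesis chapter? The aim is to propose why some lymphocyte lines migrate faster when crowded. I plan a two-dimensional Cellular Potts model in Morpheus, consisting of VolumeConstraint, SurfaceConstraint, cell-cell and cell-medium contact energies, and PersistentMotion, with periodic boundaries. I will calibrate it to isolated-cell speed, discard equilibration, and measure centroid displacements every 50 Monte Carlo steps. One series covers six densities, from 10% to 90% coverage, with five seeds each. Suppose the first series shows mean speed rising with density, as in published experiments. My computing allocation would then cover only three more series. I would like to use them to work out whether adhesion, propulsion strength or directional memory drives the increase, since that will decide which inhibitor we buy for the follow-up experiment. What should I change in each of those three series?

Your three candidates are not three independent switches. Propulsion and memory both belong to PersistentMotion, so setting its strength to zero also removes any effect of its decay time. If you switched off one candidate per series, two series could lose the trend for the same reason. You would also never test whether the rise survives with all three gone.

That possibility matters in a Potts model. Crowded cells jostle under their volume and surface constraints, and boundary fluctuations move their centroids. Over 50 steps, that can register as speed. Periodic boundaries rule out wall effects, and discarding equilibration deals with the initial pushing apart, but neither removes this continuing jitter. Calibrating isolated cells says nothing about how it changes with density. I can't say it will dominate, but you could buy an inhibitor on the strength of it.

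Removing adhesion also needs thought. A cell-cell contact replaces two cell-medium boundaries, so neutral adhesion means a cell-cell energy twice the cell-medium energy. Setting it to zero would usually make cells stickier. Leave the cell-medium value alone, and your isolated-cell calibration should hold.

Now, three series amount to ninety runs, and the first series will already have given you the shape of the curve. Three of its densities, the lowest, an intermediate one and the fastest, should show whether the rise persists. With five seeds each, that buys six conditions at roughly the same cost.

Those comparisons only mean something if the crowded objects are still cells. Does anything in your model keep each one in a single piece? Volume and surface penalties discourage distortion, but they do not forbid fragmentation. With PersistentMotion pushing against packed neighbors, cells could break apart and slip through one another, producing fast centroids where real cells would jam. Changing adhesion or propulsion might then alter the breakup and look like a drug target.

I would give the first series in full to a repeat with ConnectivityConstraint added, checking that isolated cells still move realistically. Compare the fraction of fragmented cells at each density with the original runs, taking care over cells that cross the periodic boundary.

If fragmentation and the speed increase vanish together, the model needs revising and cannot choose your inhibitor. If the increase persists, split the last two series into four conditions at three densities, all with connectivity enforced. Use neutral adhesion, half propulsion, short memory and zero propulsion, the last of which measures the passive jitter.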